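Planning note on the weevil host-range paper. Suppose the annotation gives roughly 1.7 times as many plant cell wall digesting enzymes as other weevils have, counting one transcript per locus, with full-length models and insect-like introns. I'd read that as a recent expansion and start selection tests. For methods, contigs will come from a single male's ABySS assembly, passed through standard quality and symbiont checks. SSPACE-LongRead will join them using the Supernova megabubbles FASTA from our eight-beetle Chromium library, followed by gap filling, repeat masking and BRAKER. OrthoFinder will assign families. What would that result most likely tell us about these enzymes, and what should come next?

Weevils do expand their cell wall digesting enzyme families, so the result is biologically plausible. Counting one transcript per locus excludes isoforms, full-length models argue against split genes, and insect-like introns plus symbiont screening make microbial contamination unlikely. None of these checks, however, distinguishes two genes from one gene assembled twice.

The size of the excess is suggestive. A 1.7-fold count is what would result if about 70% of loci appeared twice. A single male limits the starting contigs to two haplotypes, but ABySS can retain both where they diverge enough, so that choice alone does not guarantee a haploid assembly.

The scaffolding guide adds more redundancy. Supernova's megabubbles output writes alternative phased arms as separate records, and eight beetles supply up to sixteen haplotypes to an assembler expecting two. SSPACE-LongRead treats those records as independent long reads, without knowing which describe the same locus. It could therefore build parallel scaffolds from allelic contigs, and may also place a contig more than once as an apparent repeat. Gap filling can then make each version look complete. BRAKER would annotate both with normal introns, and OrthoFinder would group them as very similar paralogs, just as expected for a recent expansion. Selection tests could end up interpreting allelic polymorphism as divergence between duplicates.

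The more likely reading is assembly redundancy, although a real expansion remains possible. Before any selection tests, map the single male's reads to the assembly and sum depth across each family, normalized to well-behaved single-copy autosomal genes. Seventeen real copies should carry about seventeen copies' worth of reads, whereas ten inflated to seventeen will carry about ten, with redundant pairs near half depth. Also compare duplicated BUSCO counts before and after scaffolding and gap filling to locate any inflation. Only copies supported by read depth should go forward as an expansion.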